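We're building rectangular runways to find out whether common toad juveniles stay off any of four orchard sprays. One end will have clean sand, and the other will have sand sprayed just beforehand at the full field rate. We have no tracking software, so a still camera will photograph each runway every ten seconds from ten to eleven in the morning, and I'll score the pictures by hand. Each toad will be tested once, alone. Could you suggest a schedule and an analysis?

Spread your photographs across a whole day. On freshly treated sand, these toads spend around half the first hour on sprays they clearly avoid over 24 hours, even after 15 minutes to settle. Your morning session could make an avoided spray look neutral.

1. Fit infrared lighting and make sure the camera can see the toads in darkness.
2. Run the runways with clean sand at both ends to check for side bias.
3. Mark a strip at the boundary to exclude from scoring. A 2.5 cm strip is workable in a 20 cm arena.
4. Record each toad for about 24 hours, taking a picture every 15 minutes. That makes 96 pictures instead of your planned 360. Even hourly pictures give a group mean within about one percentage point of continuous tracking, although either interval can cost a borderline effect its significance.
5. Calculate each animal's occupancy as 100 × treated-end pictures / (treated-end pictures + clean-end pictures).
6. For each spray, compare the animals' values with 50% using a Wilcoxon signed-rank test. Control the false discovery rate across the four sprays.
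7. Look at effect sizes too. Some formulations show no avoidance even over a day, but toads vary so much that a group spending only a third of its time on treated sand can miss significance. Follow up such a trend, trying more animals first.

If you later want shorter sessions, it isn't established that a few hours or one night hour would do. Record a 24-hour pilot in your runways with a spray you expect to be avoided, and compare each toad's value in the proposed window with its full-day value. Similar avoidance supports that window for that spray and setup. For these four sprays, go ahead with the full day.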